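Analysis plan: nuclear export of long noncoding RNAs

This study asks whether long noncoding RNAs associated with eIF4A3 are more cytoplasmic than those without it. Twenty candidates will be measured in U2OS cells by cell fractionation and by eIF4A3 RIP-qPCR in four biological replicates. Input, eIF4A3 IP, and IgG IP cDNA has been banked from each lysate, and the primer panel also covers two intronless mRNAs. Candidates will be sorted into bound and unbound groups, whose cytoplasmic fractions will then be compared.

RNA reaches an IP pellet both by associating with the target protein and by sticking to beads or antibody. Intronless mRNAs can arrive by either route, since eIF4A3 and Casc3 crosslink to that class above control levels. A cutoff based on their recovery could place weakly bound candidates in the unbound group and distort the export comparison.

Each candidate will therefore be judged against its own recovery with an equal amount of matched IgG. Percent input will equal 100 × f × 2^(Cq_input − Cq_IP), where f is the ratio of input volume to IP lysate volume. The binding score will be log2(eIF4A3 percent input / IgG percent input). Unquantifiable IgG values will be replaced by the quantification limit, giving lower bounds.

A candidate will count as bound if its score's confidence interval lies above zero and its recovery falls after verified eIF4A3 knockdown, with each condition normalized to its own input. Groups will be fixed before localization is examined.

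Because published results for intronless RNAs are mixed, both intronless mRNAs will undergo these same tests before either is described as negative.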